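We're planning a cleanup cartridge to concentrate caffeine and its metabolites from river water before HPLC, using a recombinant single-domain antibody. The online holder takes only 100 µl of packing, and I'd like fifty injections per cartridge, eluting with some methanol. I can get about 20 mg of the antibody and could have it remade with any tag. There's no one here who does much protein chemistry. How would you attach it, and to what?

I'd couple it through its lysines to a preactivated, rigid, wide-pore support, such as tresyl-activated Toyopearl methacrylate. This needs no tag, and the covalent bond withstands methanol, whereas His-tag attachment would leak. A fused polysaccharide-binding domain could leak too, and may fit too little antibody into 100 µl for its better orientation to pay off. Check the support's pressure rating, and plumb the valve so that the cartridge avoids analytical column backpressure. If it must take that pressure, use 300 Å aldehyde or epoxy silica, following the supplier's protocol.

1. Exchange 3 mg of antibody into 0.1 M phosphate, 0.5 M NaCl, pH 8, using a desalting column. Tris and glycine must be absent because they compete for coupling.
2. Mix it at 2 to 5 mg/ml with 0.3 ml of swollen resin overnight, rotating at room temperature. Compare protein in the supernatant before and after to estimate coupling.
3. Block with 0.1 M Tris, pH 8, for a few hours, then wash with high salt and your eluent. Make some blocked resin without antibody as a control.
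4. Pack it as a slurry. Even 0.5 mg of antibody per cartridge should bind micrograms of caffeine, ample for most river samples.
5. Load filtered, neutral water at about 0.2 to 0.5 ml/min, rinse, and elute by backflushing. Start with 30% methanol and increase only as needed, returning promptly to aqueous buffer. Dilute the eluate with water before the C18 column, or caffeine will focus poorly.

Fifty injections is plausible but depends on the antibody, so run a standard and a blank every ten. If recovery falls, try less methanol with dilute formic acid. Store the cartridge wet at 4 °C with a preservative.

If coupling succeeds but binding is poor, remake the antibody with a C-terminal cysteine on a flexible linker and use an iodoacetyl support. Some anti-caffeine domains bind as a pair around one caffeine, so keep the coupling density high.

Before committing, check recovery of paraxanthine, theobromine and theophylline individually in spiked river water. The antibody may bind them much more weakly, in which case a polymeric reversed-phase cartridge is the better choice.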